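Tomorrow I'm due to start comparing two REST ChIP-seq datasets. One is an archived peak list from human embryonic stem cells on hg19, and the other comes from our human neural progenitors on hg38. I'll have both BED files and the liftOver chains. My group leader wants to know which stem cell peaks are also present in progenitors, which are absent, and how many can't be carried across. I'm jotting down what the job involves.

A rushed overlap of these files would compare coordinates from different assemblies and report false losses of binding. I need to convert one list first, and ordinary liftOver is the right tool.

I'd want a second alignment source if I were counting peaks with no counterpart in another species, where a multispecies alignment can place some of what liftOver misses. But hg19 and hg38 are both human. I'm updating coordinates within one species and making no claim about sequence gained or lost in evolution, so the standard procedure applies.

1. I'll give every stem cell peak a unique identifier and note the starting count, so that each can be followed into the final table.

2. I'll run liftOver with the hg19-to-hg38 chain at the default minMatch of 0.95, saving both the converted and the unmapped files. These assemblies are close enough that I have no need for a permissive cross-species setting.

3. I'll intersect the converted intervals with the progenitor peaks. Any stem cell peak with at least one base of overlap will be listed as present in both cell types, counted once even if it touches several progenitor peaks.

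4. I'll list converted peaks without an overlap as detected only in stem cells.

5. I'll put the unconverted peaks in a separate row called "not mapped by liftOver". They never entered the overlap comparison, so they won't count as lost binding.

6. I'll calculate the shared fraction as overlapping peaks divided by successfully converted peaks. The unmapped fraction will be unconverted peaks divided by the starting count.

My methods note will name the two assemblies, the chain file, the minMatch setting and the overlap rule. One liftOver run and one intersection answer all three questions, so I'll do those and send my group leader the three counts with their peak lists.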